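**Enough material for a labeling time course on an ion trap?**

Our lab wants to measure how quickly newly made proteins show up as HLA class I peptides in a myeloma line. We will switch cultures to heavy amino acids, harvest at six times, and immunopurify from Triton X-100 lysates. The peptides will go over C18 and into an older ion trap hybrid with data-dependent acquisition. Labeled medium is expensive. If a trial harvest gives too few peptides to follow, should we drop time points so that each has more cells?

**Best answer**

Clean the samples before you sacrifice time points. Detergents and polymers come through C18 with your peptides. They suppress ionization in the source and then compete to be picked for fragmentation, and neither labeling nor an ion trap protects you from that. Even an almost blank run can come from a sample with hundreds of identifiable peptides in it.

What you want is a hydrophilic interaction (HILIC) tip made with polyhydroxyethyl aspartamide, or PHEA. It holds the peptides while the contaminants wash away. The improvement varies, but for heavily contaminated class I material from cell lines, expect around three times as many identifications as with C18. It also works with hydrophobic alleles.

First make the tip. Put 10 µl of PHEA (12 or 20 µm, 200 Å) over glass fiber and spin at 350g for 1 minute. Your binding solvent is 90% acetonitrile with 20 mM ammonium formate at pH 3. Rinse the bed in turn with 100 µl each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, then equilibrate it twice with binding solvent.

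Next, take up the dried peptides in 10 µl of 200 mM ammonium formate and add 90 µl of acetonitrile. Load this and wash with 100 µl of binding solvent. Collect two 100 µl elutions in 50% acetonitrile containing 0.2% acetic acid, then dry them and reconstitute for injection. Leftover C18 eluate from your trial can be rescued in the same way.

Should a cleaned sample still perform poorly, search its run for detergent peaks or polyethylene glycol ladders, spaced by 44 Da, where the peptides elute. Finding them means that the rest of that sample needs a fresh PHEA tip.

Keep all six time points in the design, and use PHEA for every harvest, starting with the trial.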